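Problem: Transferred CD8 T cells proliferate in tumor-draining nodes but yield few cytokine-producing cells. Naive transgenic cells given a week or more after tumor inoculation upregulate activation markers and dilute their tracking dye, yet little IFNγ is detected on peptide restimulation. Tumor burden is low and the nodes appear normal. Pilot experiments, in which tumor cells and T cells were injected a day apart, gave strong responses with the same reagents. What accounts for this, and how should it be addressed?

The likeliest explanation is incomplete priming. Injecting tumor cells releases a burst of antigen and inflammatory signals, which the pilot T cells probably encountered. A week later, even a small, stable tumor can supply enough antigen for division but little effector differentiation, without invading the node. This applies to melanoma lung nodules but varies with model and antigen, so check it in yours.

The possibilities, in order, are:

- Poorly activated dendritic cells provide too little costimulation and IL-12 or type I interferon. Try 50 µg each of agonist anti-CD40 and poly(I:C) a day after transfer.
- The established tumor is suppressive, which low burden doesn't exclude. If adjuvant fails, test Treg depletion or checkpoint blockade.
- Antigen is limiting, which is less likely since the cells activate and divide. Few divisions and rescue by peptide alone would suggest this, and a higher-expressing line should help.

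To separate these, stagger inoculations and transfer one T cell batch, about 100,000 cells per mouse, into hosts with day 1 or day 8 tumors. Give day 8 groups nothing, adjuvant or peptide. Four days later, compare IFNγ and granzyme B within matched divisions, including a PMA/ionomycin well to reveal any TCR-proximal defect. Check CD69 at 24 hours in parallel mice, since equal induction argues against limiting antigen.

If nothing rescues the response, immunize tumor-bearing mice with peptide plus adjuvant at a distant site to test for systemic suppression. Use cells activated in vitro if you simply need effectors. For studying natural priming, keep the late transfer and treat day 1 as a positive control, since the pilot probably reflects an injection artifact.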